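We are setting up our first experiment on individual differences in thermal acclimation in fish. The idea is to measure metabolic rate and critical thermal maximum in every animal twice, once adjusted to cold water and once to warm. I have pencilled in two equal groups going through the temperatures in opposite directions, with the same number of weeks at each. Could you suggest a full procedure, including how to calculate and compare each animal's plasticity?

The change that matters most is to start all your fish cold. Earlier warm acclimation and testing can keep CTmax about 1°C higher, and metabolism lower, after a month of cold. Prior cold has no comparable known effect on warm readings. Opposite directions therefore leave half the bias in your mean and make scheduling look like individual variation.

That evidence is limited to killifish and does not rule out time effects. My advice is reasoned rather than validated, so it includes checks.

Take the cold measurements, allow about four weeks of warmth, and measure again. Hold some additional fish at constant temperature and test them on the same dates to expose drift or retesting effects. Always do metabolism before CTmax.

Should you keep both directions, give those going from warm to cold six to eight weeks initially. Test successive batches of spare fish with the same history until values level off. Keep preceding warm CTmax trials to a minimum, and omit them for a subset. If that subset still shows carryover, slow acclimation is implicated; if it does not, hardening from the trial is more likely.

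Analyse the two directions using `trait ~ temperature * order + log(mass) + sex + (1 | fish)`. Use log metabolic rate, and include tank where replicated. Period and the interaction carry the same information, so use only one. Reserve individual slopes for replicated measurements.

Then estimate the difference between orders separately in cold and warm water, with confidence intervals. A difference restricted to cold water points to carryover, so base the average temperature response on the first round alone.

Individual plasticity is warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism. Compare animals that shared an order, and verify your findings in both groups.

Lastly, give each temperature its own variance if the spreads differ. Before interpreting a correlation between plasticity and cold values as a trade-off, remember that independence alone produces R² = Var(cold)/[Var(cold) + Var(warm)].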